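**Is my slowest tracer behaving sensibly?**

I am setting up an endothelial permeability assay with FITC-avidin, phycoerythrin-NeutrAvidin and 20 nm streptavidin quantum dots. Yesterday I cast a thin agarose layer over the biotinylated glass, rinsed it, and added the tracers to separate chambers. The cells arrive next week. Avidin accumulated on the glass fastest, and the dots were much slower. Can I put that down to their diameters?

**Best answer:** Yes. Size predicts permeability when tracers share a route. That condition can fail with living endothelium, where streptavidin dots appear to cross cell bodies and can show about four times the baseline apparent permeability of an albumin-sized protein.

Your chambers contain no cells yet, so everything diffuses through the same water-filled gel pores. Larger particles diffuse more slowly and are hindered more by the mesh. Divide each accumulation slope by that tracer's source intensity, plot the result against hydrodynamic radius, and read it as ordinary size-dependent diffusion.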